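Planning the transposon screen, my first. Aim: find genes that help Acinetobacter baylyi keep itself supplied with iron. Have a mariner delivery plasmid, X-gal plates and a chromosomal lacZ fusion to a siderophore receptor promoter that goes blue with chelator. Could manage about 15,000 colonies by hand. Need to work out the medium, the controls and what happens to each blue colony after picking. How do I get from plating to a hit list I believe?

Screen on medium where the parent is just white, then trust only hits that survive a backcross.

1. Pilot LB with 40 µg/mL X-gal and 0, 25, 50 and 100 µM dipyridyl at 30 °C. Choose the highest dose that leaves the parent pale. Use defined succinate medium with titrated iron if LB varies.
2. Include the parent, a strain without lacZ and a fully induced chelator plate in each batch.
3. Run several independent matings, counterselect the donor, and plate donor and recipient alone as controls. Aim for 200 to 300 colonies per plate. Your 15,000 gives roughly four insertions per gene, so you'll miss some small genes.
4. Score at fixed times, keeping small blue colonies too. Restreak twice, freeze, and confirm loss of the delivery plasmid.
5. Measure β-galactosidase in triplicate with and without 50 to 100 µM iron. Supply mutants should usually come back down, while those staying high suggest fur defects or transposon readthrough into lacZ.
6. Map insertions by arbitrary PCR, then move each into the fresh reporter strain by natural transformation and retest.
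7. Confirm with qPCR of two or three Fur targets from other operons and growth under chelation. Iron shortage should raise them together. If only your receptor rises, especially in an efflux or envelope mutant, suspect a second regulator of that promoter, even if iron brought it down. Prioritize genes with independent hits, and complement to exclude polarity.

Neighbors can cross-feed siderophore mutants and hide them, so if known synthesis genes never appear, plate more sparsely or screen arrayed cultures.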